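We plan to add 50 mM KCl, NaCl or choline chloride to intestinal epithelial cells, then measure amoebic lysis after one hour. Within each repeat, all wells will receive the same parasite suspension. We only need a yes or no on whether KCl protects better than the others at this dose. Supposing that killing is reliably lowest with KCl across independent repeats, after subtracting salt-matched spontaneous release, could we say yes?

Variation between amoeba cultures is the familiar objection, but sharing one suspension within each repeat answers it.

Your comparators are sizeable treatments themselves, and an active comparator can conceal an effect by producing much of it. That is likely here, since 50 mM sodium or choline chloride can prevent most amoebic killing. It misleads people when they interpret a tie as absence of selectivity, or take the gap as a measure of relative potency. Those questions require dose-response curves for every salt.

You, however, are asking only for a ranking at one dose, and supposing that a difference survives. Protection by the controls makes them harder to beat. It cannot make KCl come out ahead, and all three additions supply equal chloride and essentially equal osmolarity.

So you could say yes, with no further groups. Analyse the salts as matched within each repeat, give the differences with confidence intervals, and state that at 50 mM added, KCl protects better than either control.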